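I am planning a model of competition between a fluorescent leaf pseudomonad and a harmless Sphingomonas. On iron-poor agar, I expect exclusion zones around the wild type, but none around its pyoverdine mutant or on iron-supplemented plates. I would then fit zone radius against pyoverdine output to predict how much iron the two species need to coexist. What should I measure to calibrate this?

Your most important measurement is the response of Sphingomonas to pure pyoverdine. Fitting colony zones would assign all inhibition to iron capture, yet your two controls only disable one pathway in two ways. For P. putida W15Oct28 against susceptible P. aeruginosa, they can erase antagonism that pyoverdine alone cannot account for. Check your pair before putting that mechanism into equations.

Capture pyoverdine from filtered, iron-poor casamino acid supernatant on methanol-activated, water-rinsed C18. Wash with water, recover it in 70% acetonitrile, dry it and verify purity by HPLC. On your original agar, apply doses spanning the colony's output, both alone and next to the mutant. Add iron-loaded and solvent controls.

Your sequestration model is justified if the colony-level dose alone recreates the zone and iron loading eliminates it. Otherwise, fractionate wild-type and mutant cultures in parallel to locate the missing activity.

Until a purified compound passes that test, model the zone as an unidentified activity requiring the gene and low iron, and postpone coexistence predictions based on iron binding.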